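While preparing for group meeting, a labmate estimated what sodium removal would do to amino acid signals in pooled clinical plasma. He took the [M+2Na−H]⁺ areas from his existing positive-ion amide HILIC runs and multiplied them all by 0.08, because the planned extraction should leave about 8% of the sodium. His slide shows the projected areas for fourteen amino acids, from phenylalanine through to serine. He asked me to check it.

Most people would start by scaling adducts to the remaining sodium, but that can get even the direction wrong. Area follows recovery × ionization efficiency × adduct fraction, and efficiency probably rebounds enough to dominate in sodium's wake.

He should drop the multiplier and order the compounds against the m/z 226.95 sodium trace. The slide should predict gains for polar amino acids after that peak, reserving losses for the earliest, least polar ones, like phenylalanine. Support for this is still slight, so any numbers must come from measuring desalted and precipitated-only extracts side by side.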